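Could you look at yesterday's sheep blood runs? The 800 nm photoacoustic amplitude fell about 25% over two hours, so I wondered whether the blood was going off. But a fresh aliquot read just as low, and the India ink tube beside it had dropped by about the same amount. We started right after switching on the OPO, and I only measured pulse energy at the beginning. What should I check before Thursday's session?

My best bet is that the pulse energy reaching the tubes fell as the laser and OPO warmed up. Ink is stable and fresh blood read just as low, so the blood is very unlikely to be the cause. Yesterday's runs may well be usable if you divide each blood amplitude by the ink amplitude from the same time. A flat ratio means the correction has worked.

Before Thursday, do a run from cold with ink alone, recording amplitude and energy at the delivery end every ten minutes for two hours. Average about 100 pulses per reading. If both fall together, the loss is in the light, and the curve tells you how long to warm up. Allow 30 to 60 minutes with the laser firing into a beam dump, then have the OPO crystal tuning optimized while warm. If it never levels off, check the cooling water and pump energy, since a small pump loss can cause a much larger OPO loss.

If energy is steady at the OPO exit but falls after the fiber, the beam is probably wandering off the input. Realign it when warm, and inspect the fiber face for burns with the laser off.

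If delivered energy holds but the ink signal still falls, look at the acoustic path. Bubbles grow on tubes and transducers as tap water warms, so wipe them and see whether the signal returns. Water degassed or left to stand overnight helps prevent this. Also check that the bath temperature is steady, because near room temperature a water-based sample loses roughly 4% of its signal per degree of cooling.

On Thursday, keep the ink in view and log energy throughout, using a glass slide to pick off a little light if you have a spare sensor. Failing that, measure energy before and after each run, and mix up the sample order so that drift can't pass for a real effect.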